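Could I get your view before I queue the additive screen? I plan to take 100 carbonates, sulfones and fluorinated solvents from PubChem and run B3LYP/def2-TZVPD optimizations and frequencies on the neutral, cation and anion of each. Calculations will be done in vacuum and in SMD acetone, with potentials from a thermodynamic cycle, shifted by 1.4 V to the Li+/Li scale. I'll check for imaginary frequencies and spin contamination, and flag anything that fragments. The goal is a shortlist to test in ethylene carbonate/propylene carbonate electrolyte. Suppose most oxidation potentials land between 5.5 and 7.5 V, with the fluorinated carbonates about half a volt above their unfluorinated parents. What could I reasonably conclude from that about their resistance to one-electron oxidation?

What catches my eye is acetone, with a dielectric constant near 20, standing in for a carbonate mixture at roughly 65 to 90. That sounds like a big mismatch, but the electrostatic solvation energy scales roughly as 1 − 1/ε, which is already 0.95 for acetone and about 0.99 for EC/PC. With ion solvation energies of roughly 2 to 3 eV, the missing stabilization of the cation comes to about 0.1 V. It would lower all the oxidation potentials in the same direction, and a parent and its fluorinated analogue are similar enough in size that their gap should shift by only a few hundredths of a volt. Acetone is fine for this screen.

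Absolute B3LYP potentials can be off by a few tenths of a volt, but much of that also cancels between close relatives. A consistent half-volt gap is large enough to trust, and it makes chemical sense, because fluorine withdraws electron density and makes the radical cation harder to form.

So, for the structures that pass your checks, you could conclude that the fluorinated carbonates are intrinsically more resistant to one-electron oxidation than their parents, by about 0.5 V. The 5.5 to 7.5 V range says that most of the set is hard to oxidize as isolated solvated molecules, and your electrolyte tests will supply the practical onset voltages. Go ahead and queue it, treating candidates within about 0.2 V as tied when you shortlist.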